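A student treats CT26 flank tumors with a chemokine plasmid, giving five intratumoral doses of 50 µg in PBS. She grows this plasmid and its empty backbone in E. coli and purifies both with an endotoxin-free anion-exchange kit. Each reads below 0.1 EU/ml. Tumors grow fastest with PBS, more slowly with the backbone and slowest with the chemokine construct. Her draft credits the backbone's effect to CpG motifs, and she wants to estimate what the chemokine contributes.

**Question 1. Do her data justify the CpG explanation?**

They do not yet justify it. A Limulus test misses some bacterial immunostimulants, so plasmid can pass and still carry something that slows tumors. Triton X-114 extraction can remove most of an empty vector's activity without altering its sequence, which points to a co-purified substance. That background could inflate her effect against PBS, shrink it against the backbone, or act as an adjuvant for the chemokine.

**Question 2. What should she do to the DNA?**

She should extract both plasmids identically, using endotoxin-free reagents.

First she equilibrates the Triton X-114 by mixing it with ten volumes of TE, pH 8.0, and holding it for six hours at 4°C and overnight at 37°C. She keeps the bottom layer without the turbid interface, completes three rounds and stores it at 4°C.

Next she dilutes the DNA to 0.8 mg/ml in TE and adds sodium acetate, pH 5.2, to 0.3 M. She vortexes in 0.03 volumes of detergent, ices for 15 minutes and warms at 37°C for ten. She spins for two minutes at 400 × g at room temperature, because cooling remixes the phases, and moves the upper phase to a new tube.

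After three such extractions, she precipitates with 0.7 volumes of room-temperature isopropanol, pellets the DNA and washes it with cold 70% ethanol. She redissolves it in TE for one to two days at 4°C and dilutes it in PBS.

**Question 3. How will she know whether it mattered?**

The evidence is limited and the substance unidentified, so she should compare growth curves for PBS, kit-only backbone and extracted backbone from one batch, matching dose and supercoiled fraction. Endotoxin readings and survival can both miss the difference. A delay that vanishes implicates contamination, while one that remains justifies studying DNA sensing. She then measures the extracted chemokine plasmid against the extracted backbone.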